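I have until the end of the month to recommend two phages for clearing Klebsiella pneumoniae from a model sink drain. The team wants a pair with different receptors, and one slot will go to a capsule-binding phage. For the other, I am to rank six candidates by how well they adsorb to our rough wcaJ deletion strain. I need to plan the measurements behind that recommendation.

I should test all six on at least two different capsule mutants, at both 10 and 60 minutes, before ranking them. Otherwise I might pair two phages that both need capsule. With GH-K3 on strain K7, equally rough mutants differ around tenfold in adsorption, and the strong binder, ΔwcaJ, still carries large polysaccharide. Whether the phage attaches to that material is unsettled. Since the picture changes between labs, our host needs its own check.

Each tube gets 2 × 10⁹ CFU/ml and 2 × 10⁷ PFU/ml at 37°C. I'll score the loss of free phage relative to medium alone, reading wild type before new phage are released.

Any mutant that binds also gets a polysaccharide extraction, with protein, nucleic acid and lipopolysaccharide removed, and an alcian blue gel alongside its parent. I'm looking at size, because the total amount can stay the same.

The second slot goes to a candidate that attaches to cells chemically shown to have no capsule. If none qualifies, I'll widen the search.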